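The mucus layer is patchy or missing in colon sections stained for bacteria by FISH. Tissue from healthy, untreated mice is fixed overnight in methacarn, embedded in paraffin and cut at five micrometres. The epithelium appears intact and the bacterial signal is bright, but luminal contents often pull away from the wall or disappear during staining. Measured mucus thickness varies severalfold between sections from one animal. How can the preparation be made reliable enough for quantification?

Your fixative is appropriate, so the likeliest problem is contents lifting during sectioning and staining and taking the mucus with them. Examine a section before dewaxing, stain its neighbour with Alcian blue, and compare both with one taken through FISH. Gaps present from the start implicate processing or cutting, while later losses implicate adhesion.

1. Improve adhesion first. Use charged slides and a fresh blade, float sections only briefly at about 40°C, dry overnight at 37°C, and heat at 60°C for ten minutes before dewaxing. Hybridise in a humid chamber, let coverslips float off, and wash without agitation.

2. Exclude water before embedding, because it destabilises alcohol-fixed mucus. Routine processors often start in 70% ethanol, so check yours. Go from fresh methacarn through two changes each of absolute methanol (30 minutes), absolute ethanol (20 minutes) and xylene (15 minutes), then about two hours in paraffin. If pellets crumble, try three to four hours of fixation.

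3. Standardise sampling. Take unopened, unflushed distal colon containing a pellet, leaving a few millimetres at each end for handling. Mucus is naturally irregular in proximal and empty segments. Cut transversely through the middle of the pellet, since oblique cuts exaggerate thickness.

4. Stain the mucus itself, because a shrinkage gap also looks bacteria-free. Apply anti-Muc2 or fluorescent UEA-I after FISH, at 4°C.

5. Measure blind, perpendicular to the epithelium, at about 20 evenly spaced points in each of three separated sections, ideally from two pellets. Exclude folds and tears by preset rules, record the fraction excluded, and analyse one median per mouse.

Try this on two or three spare mice first. Some variation within sections will remain, but section medians should converge. Process experimental groups together so that they shrink comparably.

If contents still detach, embed in glycol methacrylate resin, which holds them better and permits FISH. For absolute thickness, use live explants overlaid with beads, since paraffin sections substantially underestimate it.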